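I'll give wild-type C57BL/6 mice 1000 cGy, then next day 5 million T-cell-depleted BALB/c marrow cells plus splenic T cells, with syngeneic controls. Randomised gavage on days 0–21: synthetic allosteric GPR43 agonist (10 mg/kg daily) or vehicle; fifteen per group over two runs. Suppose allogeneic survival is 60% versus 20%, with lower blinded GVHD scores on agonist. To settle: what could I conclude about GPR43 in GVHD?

Let's follow the dose. Roughly 0.2 mg enters each mouse's gut, where it can reach epithelial GPR43. Some leaves in faeces, some is metabolised, and some circulates to host and donor immune cells. Vehicle gavage covers the handling, but we can't tell which cells respond.

Could the compound or a metabolite act elsewhere? To explain our result, it would have to hit another target strongly enough to triple survival. That is possible, but 10 mg/kg is an ordinary dose, and an allosteric ligand needn't share the fatty acids' other actions, such as histone deacetylase inhibition. Incidental toxicity would more likely worsen survival after irradiation. Suppression of donor cells is the exception, which we can check through chimerism. Assuming reasonable selectivity, GPR43 remains the likeliest route.

Finally, we reach the counts: nine survivors against three. Those alone are borderline, with a two-sided Fisher p of about 0.06, so the survival times and lower blinded scores matter.

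We can conclude that the agonist appears to reduce GVHD, supporting a protective effect of GPR43 activation in this model. To claim that recipient GPR43 is required, we would need to see the benefit disappear in knockout recipients.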